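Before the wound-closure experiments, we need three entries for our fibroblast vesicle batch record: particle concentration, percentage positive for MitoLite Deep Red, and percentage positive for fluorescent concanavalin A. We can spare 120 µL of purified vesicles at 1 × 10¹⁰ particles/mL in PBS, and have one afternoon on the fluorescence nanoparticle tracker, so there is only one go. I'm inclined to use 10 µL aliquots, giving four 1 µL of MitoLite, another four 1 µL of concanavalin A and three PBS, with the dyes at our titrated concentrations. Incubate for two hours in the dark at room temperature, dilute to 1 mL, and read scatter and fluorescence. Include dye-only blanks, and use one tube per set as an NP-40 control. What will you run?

Each aliquot holds 10⁸ particles, so dilution to 1 mL gives 10⁸ per mL if they all stay suspended. That is countable, but leaves little room for loss. Eleven tubes use 110 µL, leaving me one spare aliquot.

Where could the vesicles end up during those two hours? They will be sitting in 11 µL of protein-free buffer, touching roughly 20 mm² of plastic, and the whole population would cover only about 1 mm². They can diffuse a few tenths of a millimetre in that time, so a sizeable share will meet the wall. I can't say how many will stick, but losing tens of percent seems plausible. My PBS tubes would suffer the same loss and could agree beautifully on a concentration that is too low. Carrier albumin might help, but it could add particles and bind MitoLite, which I don't want to discover on my only run.

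Concanavalin A could also bridge vesicles into clumps. Titration makes that less worrying, and it would show as larger sizes and fewer scatter counts than in the PBS tubes. Dye aggregates could pass for positive vesicles, but the dye-only blanks and NP-40 tubes already address that. Free dye falls about ninetyfold on dilution, so a cleanup would mostly offer another place to lose material.

I'll run the eleven tubes and blanks as planned, using protein low-bind tubes for both incubation and dilution. While they incubate, I'll dilute the spare 10 µL straight from the stock to 1 mL and read it immediately in scatter, taking that count times 100 as the batch concentration. Each percentage will be the blank-corrected fluorescent count over the scatter count from the same tube, averaged across the three detergent-free replicates. If the incubated counts fall well below the fresh one, the record will say that those percentages describe only the particles recovered.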